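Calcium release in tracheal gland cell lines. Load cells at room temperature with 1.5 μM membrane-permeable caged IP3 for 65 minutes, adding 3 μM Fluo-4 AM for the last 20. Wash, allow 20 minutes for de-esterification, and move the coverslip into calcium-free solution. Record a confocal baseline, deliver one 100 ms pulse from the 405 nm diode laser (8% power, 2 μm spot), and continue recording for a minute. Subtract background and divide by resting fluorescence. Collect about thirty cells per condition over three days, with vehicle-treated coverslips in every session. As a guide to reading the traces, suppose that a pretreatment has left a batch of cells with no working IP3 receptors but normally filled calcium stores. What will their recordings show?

The pulse will still liberate IP3, but IP3 can release stored calcium only by opening its receptors, so the stores will stay full. The calcium-free bath excludes influx, and without an initial rise there is nothing to trigger calcium-induced release through ryanodine receptors.

Could the flash itself produce an apparent response? The cage releases no calcium, and Fluo-4 is poorly excited at 405 nm. A single 100 ms pulse at low power is also unlikely to injure the cell enough to make its stores leak. Any stray light or slight bleaching at the spot would be brief and would not resemble a calcium transient, which rises, spreads and decays over seconds.

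The recordings will therefore stay essentially flat at F/F0 of about 1 for the whole minute, with no local rise or spreading wave, while the vehicle-treated cells should show a prompt transient after the pulse.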